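Read hastily, X-ray scattering from peptide aggregates formed in excess lanthanide salt suggests that each peptide binds far more metal ions than it does. The aggregates probably also accumulate salt, which subtracting a salt solution cannot remove. Any total can mislead like this when it includes a contributor that the blank lacks.

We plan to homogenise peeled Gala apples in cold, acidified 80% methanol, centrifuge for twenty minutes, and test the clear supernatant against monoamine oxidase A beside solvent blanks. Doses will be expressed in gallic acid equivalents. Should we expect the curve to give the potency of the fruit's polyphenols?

Here too, a total is named after one ingredient. Inhibition corresponds to the metal signal, and polyphenols to the bound ions. The counterpart of the salt is thaumatin-like protein, which remains in clarified apple extracts. The isolated protein fraction inhibits this enzyme, so do not expect the curve to reflect polyphenols alone, although the evidence comes from one cultivar.

Run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE, and look for a Coomassie band near 33 kDa. If it appears, separate the extract by non-denaturing gel filtration and confirm that the polyphenol pools lack it. Salt can be given its own term in a scattering model, but inhibitory effects may not add, so assay the crude extract, protein fraction and polyphenol pools individually.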